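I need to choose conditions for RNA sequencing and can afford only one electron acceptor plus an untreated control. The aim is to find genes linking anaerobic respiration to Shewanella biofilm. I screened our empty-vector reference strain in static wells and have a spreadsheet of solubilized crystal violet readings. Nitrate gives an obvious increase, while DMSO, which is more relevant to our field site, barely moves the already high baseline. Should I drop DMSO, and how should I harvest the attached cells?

Keep DMSO until you have seen where the biofilm sits. Your spreadsheet merges the surface ring with the bottom film, where anaerobic respiration may have most of its effect. An empty vector can build a ring heavy enough to mask a doubling while a stronger response still shows. That could explain your ranking, although it is unknown how widely vectors do this.

Before paying for libraries, repeat the screen with both the plasmid-free parent and your reference strain, each given no acceptor, nitrate or DMSO. Use 200 µL cultures in detachable flat-bottom strips. After staining and drying, take side and underside photographs, and rate the two regions independently before dissolving anything. Decide now that the bottom response will govern your choice.

If DMSO increases bottom attachment, it remains a good candidate, preferably in the plasmid-free strain. Harvest RNA from the bottoms of unstained parallel wells, since including ring cells could dilute the expression changes too. If neither region responds to DMSO even without the plasmid, choose nitrate.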